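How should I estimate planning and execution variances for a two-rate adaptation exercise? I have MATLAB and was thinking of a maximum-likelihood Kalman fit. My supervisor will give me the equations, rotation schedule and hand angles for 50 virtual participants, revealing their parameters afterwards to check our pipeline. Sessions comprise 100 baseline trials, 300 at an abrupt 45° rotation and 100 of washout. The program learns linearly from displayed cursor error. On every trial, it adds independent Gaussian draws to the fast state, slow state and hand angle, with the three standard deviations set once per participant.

The simulator has two hidden states, linear updates and independent Gaussian noise whose variances stay constant within a participant. Those are the conditions under which a Kalman filter gives the exact likelihood, so what matters is whether the fitted model would differ anywhere from the program generating the data.

One possible difference is the route taken by execution noise. It perturbs the hand, appears in the cursor error and so drives the next update, where it could be mistaken for planning noise. But the hand angles and rotation schedule let you reconstruct the displayed error exactly, and using that as the known input, as the supplied equations prescribe, accounts for this route. In people, an abrupt 45° rotation would also invite deliberate re-aiming, saturating responses to large errors and changing variability. These virtual participants have none of those behaviors, so there is no reason to alter the schedule.

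The remaining question is whether three noise sources can be distinguished in one output. Once the error-driven corrections are accounted for, an execution draw affects a single trial, a fast-state draw fades quickly and a slow-state draw lingers. With distinct retention factors, these leave different patterns of correlation across trials, while the rotation and washout help determine the retention and learning rates. Five hundred trials may still leave the division between fast and slow variance imprecise, and a small variance may occasionally be estimated at zero. That is a limit on precision, and the planned comparison with 50 known parameter sets will show its size, making a separate recovery exercise redundant.

Use the maximum-likelihood Kalman fit, one participant at a time. Take the fast and slow states as the state vector, displayed error as the input and hand angle as the observation, with a diagonal process covariance holding the two planning variances and a scalar observation variance for execution. Minimize the negative log likelihood of the innovations with fmincon, fitting the variances on a log scale together with the retention and learning rates.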